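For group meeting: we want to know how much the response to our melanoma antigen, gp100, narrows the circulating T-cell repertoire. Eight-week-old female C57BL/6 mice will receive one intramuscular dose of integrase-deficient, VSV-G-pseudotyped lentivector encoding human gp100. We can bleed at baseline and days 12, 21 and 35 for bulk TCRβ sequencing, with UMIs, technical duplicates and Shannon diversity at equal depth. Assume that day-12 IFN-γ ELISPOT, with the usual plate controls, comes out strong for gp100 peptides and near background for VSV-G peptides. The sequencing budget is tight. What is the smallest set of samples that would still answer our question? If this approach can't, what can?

Our cheapest option looks like baseline and day 12 from each mouse, so we should ask what a fall in Shannon diversity between them would mean. UMIs and equal depth deal with most amplification and sampling bias. Twelve days of ageing should barely alter a young adult repertoire, and the early interferon-driven movement of lymphocytes out of blood should have settled by then.

Timing matters more for the later bleeds. Expanded clones will probably be near their peak around day 12, then contract or move into tissues. Persistent expression from the vector in muscle could prolong the response, but days 21 and 35 would mainly tell us about duration. We can drop them if we report narrowing at day 12, when we have the ELISPOT alongside it.

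The harder issue is whose clones have expanded. It is tempting to treat the quiet VSV-G wells as clearing the vector, but they cover one protein and one cytokine on one day. The particles also deliver Gag and Pol proteins, and the preparation may carry producer-cell and serum proteins. T cells primed against any of these could multiply over those twelve days and lower diversity without appearing in either peptide pool. Strong gp100 spots establish that our antigen worked, but they don't tell us its share of the expansion. Bulk TCRβ sequences carry no specificity labels, and a baseline bleed has never encountered any of this material. The vector's contribution may prove small, but we are asking how much, so we risk overstating the very number we want.

We therefore need a comparison group given an equal particle dose of identically prepared vector lacking gp100. With inbred, age-matched mice randomised across cages, that group can replace baseline sequencing, at some cost in precision.

Let's sequence day-12 blood from five mice per vector, keeping the technical duplicates, for twenty libraries. We can be reasonably sure the difference will capture substantial narrowing due to encoding gp100, though a subtle effect could escape us.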